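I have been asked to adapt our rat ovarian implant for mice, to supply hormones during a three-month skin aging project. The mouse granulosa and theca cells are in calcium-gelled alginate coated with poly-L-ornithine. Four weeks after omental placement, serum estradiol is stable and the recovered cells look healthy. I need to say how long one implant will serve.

I cannot get a service life from four good weeks. In rats, this formulation can lose estradiol output from about day 40-60 despite level progesterone, suppressed gonadotropins and intact, viable, barely fibrotic explants. Yet uncoated subcutaneous beads can keep going for twelve weeks. Nobody knows why labs differ, and mice need their own test.

My priority is therefore weekly estradiol through day 90, with progesterone, FSH and LH alongside. Small blood volumes may require staggered groups. I will include intact mice and ovariectomized mice with empty capsules, then divide the treated group's estradiol excess over those blanks at day 90 by its excess at day 30. A value near one would mean output held.

I also want otherwise identical strontium capsules, with their own blanks, after piloting integrity, viability and secretion. On slender evidence, that substitution can avert both visible calcification and fading. An isolated estradiol fall would therefore send me first to the gel, with von Kossa staining of early and late explants. Rising progesterone, or decline with both gels, would send me to luteinization, oxygen supply and cell loss.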